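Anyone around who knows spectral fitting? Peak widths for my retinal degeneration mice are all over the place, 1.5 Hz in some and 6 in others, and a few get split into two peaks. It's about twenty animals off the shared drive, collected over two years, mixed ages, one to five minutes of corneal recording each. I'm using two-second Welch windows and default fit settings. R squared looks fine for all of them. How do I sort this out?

My best bet is that you're fitting noise and frequency drift, both of which vary with recording length. R squared won't reveal that, as it mostly reflects the background fit.

Plot a spectrogram for each mouse first. A wandering band means drift, while two simultaneous bands suggest a harmonic, heartbeat or breathing. Then refit the same amount of clean, stable data from everyone, say 60 seconds, keeping your two-second windows.

If you're using specparam/FOOOF, try width limits of 1 to 8 Hz, at most three peaks and a minimum height around 0.15, then inspect the overlays.

Compare the two halves of each recording. If widths agree, check them against age, anaesthetic and recording date, as the spread may be real. If they don't, report only centre frequency and band power. Either way, analyse anaesthetics separately. In rd1, urethane can give slower, much narrower peaks than ketamine/xylazine, so check whether your narrow ones are also the slow ones.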